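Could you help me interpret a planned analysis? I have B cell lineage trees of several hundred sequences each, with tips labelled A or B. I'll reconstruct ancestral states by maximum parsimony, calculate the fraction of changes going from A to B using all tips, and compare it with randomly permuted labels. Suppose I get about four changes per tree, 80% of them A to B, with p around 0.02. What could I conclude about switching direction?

Let's follow one B cell. It starts as A, divides, mutates its receptor and passes its state to its daughters. Very rarely, one switches, and its descendants inherit B. With four changes among several hundred tips, almost every cell we collect simply carries its ancestor's state. Minutes spent waiting for the sorter are unlikely to rewrite a label that stable.

Now we shuffle, giving each cell a state unrelated to its mother's. A few solid clades become dozens of scattered changes, perhaps over a hundred. Their direction mostly reflects label frequencies, and averaging so many makes the null distribution narrow.

Our real fraction rests on about four events per tree, where one event moves it by 25 percentage points. Chance founder states and early switches can therefore put it well outside that narrow null, even with equal switching rates. Pooling trees doesn't repair the mismatch, and at roughly 100 tips per change it is large enough to explain our p value.

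So we can't yet conclude that switching favours A to B. We should repeatedly downsample each tree to roughly 10 to 20 tips per change, rerun the test, and check its false-positive rate by simulating symmetric switching on these trees. A surviving excess would support A-to-B ancestry, though that could reflect A founders as well as faster switching.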